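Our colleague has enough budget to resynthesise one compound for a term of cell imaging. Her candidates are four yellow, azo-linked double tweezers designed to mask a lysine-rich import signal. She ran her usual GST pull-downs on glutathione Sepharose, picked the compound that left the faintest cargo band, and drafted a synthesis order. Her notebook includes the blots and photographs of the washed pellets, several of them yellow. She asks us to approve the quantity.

The yellow pellets suggest that some tweezers stuck to the Sepharose, which can hide inhibition. Her favourite may just be the least sticky, so hold the order and test bait-free beads with cargo and each compound.

Select by fluorescence anisotropy instead. Preincubate 50 nM labelled signal peptide with each candidate at 20 µM, then titrate the import receptor while holding both concentrations steady. Starting from assembled complex could miss blockers that cannot displace it. Resynthesise whichever reproducibly raises the apparent KD most over solvent. Its activity in cells will still need testing.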